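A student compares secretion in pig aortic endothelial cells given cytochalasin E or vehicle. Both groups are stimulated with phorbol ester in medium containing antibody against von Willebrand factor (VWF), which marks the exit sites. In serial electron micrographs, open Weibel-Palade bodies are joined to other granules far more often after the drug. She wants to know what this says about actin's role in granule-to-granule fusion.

A hasty report would credit the drug with an increase that probably needs both drug and antibody.

**1. Why doesn't the shared antibody cancel out?**
It traps VWF, while actin disruption weakens expulsion. Either alone changes cumulative fusion little, but together they can multiply it severalfold. Retained cargo probably stalls clathrin-mediated retrieval, leaving fusion machinery on the open granule.

**2. Could the granules simply be staying open longer?**
That is insufficient. With cytochalasin alone, fused granules can persist for minutes while their neighbours remain separate.

**3. What should she do?**
She should stimulate drug and vehicle cultures both with and without antibody. After fixation, she should label external VWF with antibody and 10 nm gold, without permeabilising, and score the fraction of fused granules clearly touching another granule. Drug minus vehicle without antibody gives the drug's own effect. Subtracting this from the same difference with antibody gives the interaction. Contact is only a proxy for fusion, and the evidence comes from one cell type, so these four groups also check whether pig cells behave alike.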